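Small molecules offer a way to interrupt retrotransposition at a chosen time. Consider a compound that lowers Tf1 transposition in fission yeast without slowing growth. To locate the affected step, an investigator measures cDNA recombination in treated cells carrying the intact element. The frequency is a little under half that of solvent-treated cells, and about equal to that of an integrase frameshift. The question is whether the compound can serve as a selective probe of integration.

Selectivity must be judged against cells that contain inactive integrase, because the protein itself increases recombination and a frameshift forfeits this contribution. Assay several stable, integration-dead active-site mutants in solvent, and divide the treated cells' frequency by their mean. A compound that blocks only integration should give a ratio near one. Since such controls retain about two-thirds of normal recombination, this compound falls roughly a third short and cannot yet be called selective. Examine protein levels, cDNA synthesis, nuclear import and recombination itself for the source of the loss.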